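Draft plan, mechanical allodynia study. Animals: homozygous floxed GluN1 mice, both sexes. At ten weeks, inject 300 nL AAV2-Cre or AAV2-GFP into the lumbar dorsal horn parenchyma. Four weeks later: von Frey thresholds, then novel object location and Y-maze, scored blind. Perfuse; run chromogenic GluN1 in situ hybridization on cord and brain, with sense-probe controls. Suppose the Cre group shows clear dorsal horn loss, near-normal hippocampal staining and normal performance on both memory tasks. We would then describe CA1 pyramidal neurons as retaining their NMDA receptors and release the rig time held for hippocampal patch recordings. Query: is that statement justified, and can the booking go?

The statement would fail if Cre reached CA1 and deleted GluN1 in enough neurons to matter while escaping both readouts. Those readouts do have limits. Chromogenic staining can conceal scattered negative cells in the densely packed pyramidal layer, and memory tasks can tolerate partial receptor loss. Their adequacy therefore depends on whether there is a credible route to the hippocampus.

Retrograde transport is an unlikely one, because CA1 pyramidal neurons do not project to the lumbar cord and AAV2 travels poorly in that direction. Transfer across synapses is chiefly a concern with high-titer AAV1, and CA1 is not a direct target of lumbar projections anyway. Leakage into cerebrospinal fluid deserves thought, since very little Cre is needed for permanent recombination. However, this is only 300 nL, placed in tissue far from the brain, of a serotype that binds heparan sulfate and spreads little. A large intrathecal dose of AAV9 would be a different matter.

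The reference group also appears sound. Both groups carry the same floxed alleles and undergo the same surgery, so any small effect of either is shared. With no inherited Cre driver, there is no opportunity for germline or developmental deletion. Cre toxicity is not matched by GFP, but that bears on the injected cord and gives no reason to expect hippocampal loss. Finally, clear dorsal horn depletion shows that the probe can detect the deletion, and four weeks is ample for the transcript to disappear from recombined cells.

Taking near-normal to mean within the variation of GFP controls, CA1 pyramidal neurons very likely retain their NMDA receptors. The statement is justified as an inference from local delivery, preserved GluN1 mRNA and intact behavior, and the rig booking can be released.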